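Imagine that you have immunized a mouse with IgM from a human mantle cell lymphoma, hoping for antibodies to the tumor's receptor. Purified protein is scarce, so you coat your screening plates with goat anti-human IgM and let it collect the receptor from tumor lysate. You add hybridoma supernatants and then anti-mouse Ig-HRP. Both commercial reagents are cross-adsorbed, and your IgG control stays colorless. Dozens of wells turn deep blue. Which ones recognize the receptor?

You cannot tell yet. Human and mouse μ chains resemble each other, and adsorbing a serum on mouse Ig, which is mainly IgG, can leave the antibodies that bind both. Your coat may therefore collect mouse IgM straight from the supernatant, making every IgM secretor look like a hit. Adsorbing the conjugate cannot help, because it is correctly detecting mouse antibody.

So add a parallel plate developed with protein G-HRP, which binds IgG and neither species' IgM. Remember to coat that plate with F(ab')2, or the goat IgG will turn everything blue. Irrelevant mouse IgM should now sit at background, while a known IgG against human IgM stays positive.

Wells that score on both plates, and only with lysate, are your IgG candidates. Confirm them on purified antigen and on cells with and without IgM. Isotype the wells that score only with anti-mouse Ig. Some may be weak IgG hits, while the IgMs need testing on directly coated antigen.

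This artifact is thinly documented, so test each serum lot with irrelevant mouse IgM and no lysate.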